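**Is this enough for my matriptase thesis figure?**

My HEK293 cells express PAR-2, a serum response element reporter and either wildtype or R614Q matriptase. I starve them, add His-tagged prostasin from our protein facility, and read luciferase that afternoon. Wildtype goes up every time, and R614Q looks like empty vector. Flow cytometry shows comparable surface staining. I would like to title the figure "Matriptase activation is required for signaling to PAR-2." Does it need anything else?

**Best answer**

This pattern arises when prostasin reaches the cells from solution. Wildtype matriptase can be converted to its highly active form and responds well. R614Q remains a zymogen, roughly 30-fold less active on peptide substrate, and probably needs prostasin beside it in the membrane. Coexpress anchored prostasin with HAI-1, and you should see R614Q signal about as well as wildtype. Your positive control and staining cannot detect this problem, so hold off on that title and do the following.

1. Plate 250,000 HEK293 cells per coated well in a 24-well plate and wait 24 hours.
2. Transfect 100 ng of full-length, active prostasin plasmid. This is the change that matters, so avoid any truncated construct used for protein production. Include 100 ng each of matriptase, HAI-1 and PAR-2, 50 ng of your firefly reporter and 20 ng of Renilla. Keep HAI-1 identical throughout, as it restrains constitutive signaling and preferentially inhibits cleaved matriptase.
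3. Pair wildtype, R614Q, dead S805A and no matriptase with each of active prostasin, inactive S238A prostasin and empty vector.
4. Refresh the medium at 18 and 48 hours, serum-starve overnight, and read. Add no prostasin protein.
5. Divide each firefly/Renilla value by the no-matriptase value with the same prostasin. Only wildtype and R614Q with active prostasin should rise clearly. Troubleshoot if R614Q does not.
6. Since induction can be modest, confirm with alkaline phosphatase-tagged PAR-2 in fibroblasts. Wash 48 hours after transfection, collect medium for four hours, and strip the remaining tag with 10 nM trypsin for 20 minutes. Normalize released/stripped activity to empty vector. Here wildtype may act without prostasin, but R614Q still needs it.

In your discussion, call anchorage the likely explanation. The contrast rests on one overexpressed mutant, and dose and timing also differ between formats. A positive result also leaves open which protease cuts the receptor.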